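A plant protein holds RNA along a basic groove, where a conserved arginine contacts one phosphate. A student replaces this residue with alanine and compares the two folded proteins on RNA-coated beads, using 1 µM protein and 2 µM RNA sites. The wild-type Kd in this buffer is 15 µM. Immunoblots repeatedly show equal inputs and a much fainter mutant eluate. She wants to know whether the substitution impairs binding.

Most people would first compare the eluates relative to input and conclude that binding is impaired. Here that is right. Band strength can conceal a defect when many remaining contacts keep Kd far below the reagent concentrations. With a Kd of 15 µM, however, only about a tenth of even the wild type is bound before washing, so further weakening readily lowers recovery. Subtract the beads-only background, divide by input and report reduced binding. Such mutations behave inconsistently across laboratories, so check the size of the change by titration.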